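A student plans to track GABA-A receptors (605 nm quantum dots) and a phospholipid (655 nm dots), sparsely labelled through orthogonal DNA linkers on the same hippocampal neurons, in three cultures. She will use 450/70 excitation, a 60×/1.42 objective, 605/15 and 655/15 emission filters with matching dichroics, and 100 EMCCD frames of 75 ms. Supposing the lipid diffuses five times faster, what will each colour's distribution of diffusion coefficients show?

Each distribution represents its intended molecule only if the colours stay separate. Orthogonal DNA linkers prevent the labels from swapping targets, but both dots are excited together, so emission could leak between channels. Quantum dot emission bands are nearly symmetric and roughly 25–35 nm wide at half maximum, while the nearest edge of the opposite filter lies about 42 nm from each peak. Leakage should therefore be roughly a few percent at most. To create a false trajectory, a leaked image would have to pass a detection threshold set for dots tens of times brighter. Sparse labelling also prevents weak leakage from accumulating, so a spurious second population is unlikely.

The 75 ms frames could blur the faster species. Taking rough illustrative values of 0.04 µm²/s for mobile receptors and 0.2 µm²/s for lipid, the root-mean-square steps are about 110 and 245 nm per frame. The larger is comparable to the width of the microscope's point-spread function, so sparse, bright dots remain easy to locate and link. Blur and localization error mainly alter the intercept of the mean-squared-displacement plot, and fitting with a free intercept largely accommodates both. Only nearly immobile receptors should approach the measurement floor.

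Tracks last at most 7.5 seconds, and blinking will shorten some. Individual coefficients will consequently be uncertain by roughly tens of percent, which broadens the distributions but falls well short of concealing a fivefold difference.

The 655 nm lipid distribution should thus be centred about five times higher than the 605 nm receptor distribution, a shift of about 0.7 on a log10 axis. Both will be broad, probably with overlapping tails, and the receptor distribution may have a slow shoulder from synaptic confinement. Neither should contain an appreciable extra peak caused by the other colour.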